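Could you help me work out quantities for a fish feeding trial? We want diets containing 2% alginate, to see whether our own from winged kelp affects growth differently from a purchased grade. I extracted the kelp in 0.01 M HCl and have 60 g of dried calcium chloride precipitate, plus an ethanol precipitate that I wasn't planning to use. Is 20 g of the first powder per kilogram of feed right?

Calcium precipitates from such mild extracts can be mostly non-alginate, with fucose more abundant than mannuronic acid. Your dose could fall short severalfold, although evidence on the size is scant, so assay before mixing.

Have both powders hydrolysed and their sugars measured by anion-exchange chromatography, since the spare one may hold alginate that calcium left behind. Correct for losses using a verified alginate. Purity is 0.907 × (mannuronic + guluronic acid mass fractions), and each kilogram needs 20 g ÷ purity. If purity is low, purify first or describe the supplement by its measured sugars.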